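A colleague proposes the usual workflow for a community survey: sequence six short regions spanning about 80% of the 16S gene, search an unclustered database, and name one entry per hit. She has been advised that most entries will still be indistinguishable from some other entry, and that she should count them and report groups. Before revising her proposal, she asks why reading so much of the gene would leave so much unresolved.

The immediate reason is certain: sequences that are identical over the bases read cannot be told apart. As for why there are so many, the likely explanation is that unclustered databases are crowded with near-identical entries that differ only elsewhere in the gene. Primer mismatches, short reads and near-duplicates made by expanding ambiguous bases may contribute too.

The outcome is clear. Six regions greatly shrink the indistinguishable groups, cutting average ambiguity in mock communities roughly a hundredfold relative to one of those regions. Even so, such a panel singles out only about 40% of entries in unclustered Greengenes with error-free reads. Her proposal mistakes a large improvement for a unique answer. The objection applies to naming individual entries, as one region often suffices for genus or species.

Counting for her own design works whichever explanation is right, and it needs no bench work. She should proceed as follows.

1. Take the database release she will use. Expand entries with up to three ambiguous bases, discard those with more, and keep distinct sequences.
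2. Run in silico PCR with her primers, permitting at most two mismatches in each.
3. Extract just the bases covered at her read length.
4. Group entries that are identical across all regions, and count those standing alone. Do this with one region, then two, and onward, so that each gain can be weighed against another PCR and a further split of the reads.
5. For samples, assign reads by primer, match them to references, and fit abundances over all regions together.
6. Calculate each group's ambiguity as exp(−Σ p ln p), where p is a candidate's share within the group. This is the effective number of candidates.

I recommend keeping the multi-region design, stating her own unique fraction in the proposal, and replacing the single-entry list with groups and their ambiguities.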